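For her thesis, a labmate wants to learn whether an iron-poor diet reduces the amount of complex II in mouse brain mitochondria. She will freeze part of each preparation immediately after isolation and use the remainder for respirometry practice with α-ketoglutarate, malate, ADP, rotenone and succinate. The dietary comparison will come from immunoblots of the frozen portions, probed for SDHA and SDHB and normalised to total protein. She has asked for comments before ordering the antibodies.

A succinate respiration rate reflects what the mitochondria received earlier in the run, even once rotenone is present. For mouse brain preparations, opening with α-ketoglutarate/malate rather than glutamate/malate reduces that rate by around two-fifths or more and can disguise a difference between groups. That matters when oxygen traces are used to compare complex II function.

Her comparison comes from protein in portions frozen before any substrate is added. Those portions never enter the chamber, so nothing in the practice runs can change their bands. The immunoblot is an appropriate way to answer her question about amount.

She should load equal protein, distribute both diets across each gel, and confirm with a dilution series that the signals lie in the linear range. She can then normalise each subunit to the total protein in its lane and compare the diets with one value per mouse, reporting the result as subunit abundance. I see no reason to alter the substrates or add respiratory controls for this purpose. She should order the antibodies and proceed as planned.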